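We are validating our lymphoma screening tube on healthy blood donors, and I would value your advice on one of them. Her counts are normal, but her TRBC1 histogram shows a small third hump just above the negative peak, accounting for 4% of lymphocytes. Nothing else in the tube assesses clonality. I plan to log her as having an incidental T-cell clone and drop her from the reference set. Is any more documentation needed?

Log her as unresolved, with clonality indeterminate. That hump is a common artefact of using TRBC1 by itself and appears in benign samples, so it cannot justify even the label "clone of uncertain significance".

Rerun her with TRBC2 added to the same tube. Select αβ subsets using markers such as CD4, CD8, CD5 and CD7, never the hump itself, and collect at least 200 events each. More than 85% of either isoform demonstrates restriction. If you cannot obtain TRBC2, Vβ analysis is an alternative. Decide her eligibility afterwards.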